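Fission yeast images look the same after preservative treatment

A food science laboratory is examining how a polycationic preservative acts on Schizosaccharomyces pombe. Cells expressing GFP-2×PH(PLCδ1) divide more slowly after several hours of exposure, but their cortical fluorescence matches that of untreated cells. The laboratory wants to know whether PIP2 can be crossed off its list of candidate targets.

Keep PIP2 as a candidate. At normal lipid levels, the probe may outcompete an active binder. Express a weak PIP2-consuming enzyme, such as a suitable p110α variant, and tune it to give intermediate cortical labeling. Compare untreated minus treated labeling with that in a catalytically dead control. Then compare growth without the probe, at an enzyme strength that is harmless alone. Greater losses with active enzyme in both assays support reduced PIP2 availability. This approach comes from neomycin in budding yeast, so calibrate enzyme strength afresh in your species.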